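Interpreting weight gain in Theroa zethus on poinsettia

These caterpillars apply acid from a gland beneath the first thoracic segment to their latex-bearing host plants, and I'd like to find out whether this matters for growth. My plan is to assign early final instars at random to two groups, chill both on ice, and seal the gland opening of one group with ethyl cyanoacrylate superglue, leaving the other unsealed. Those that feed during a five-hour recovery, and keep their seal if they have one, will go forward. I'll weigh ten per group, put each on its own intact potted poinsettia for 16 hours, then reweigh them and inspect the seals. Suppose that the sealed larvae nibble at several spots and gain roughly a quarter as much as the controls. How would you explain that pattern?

Let's start with what the caterpillar faces. Poinsettia holds latex under pressure, so biting into a canal delivers a sticky mouthful. Acid applied beforehand can damage the tissue and canals, reducing flow to the feeding site. Without acid, we would expect a larva to bite, meet latex, withdraw and try elsewhere.

Now we ask what else separates our groups. Both are chilled, but only one carries glue, and it sits close to the head. Cyanoacrylate could irritate the larva or restrict its movement, and that cost would not cancel. To explain the result, though, it would have to cut gain by three quarters in animals that have already fed with the seal in place. Our recovery screen removes those with glued mouthparts or serious injury, and nibbling at several spots shows that they can still walk and bite. A modest handicap is plausible, but one that large is unlikely. The screen could also leave us with an unusually vigorous sealed group, which would tend to shrink the difference.

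What about the weighing? Glue is present at both weighings, so it cancels. Controls can lose secretion that sealed larvae retain, which again works against the observed gap. Much of a 16-hour gain is food in the gut, so we are measuring intake as well as new tissue.

The likeliest explanation, then, is that sealed larvae cannot use acid to disable the latex defense, so they keep abandoning feeding sites, eat less and gain less. Provided the seals are intact at the end, we can read this as good evidence that the secretion matters for short-term weight gain on intact poinsettia. To tie the effect specifically to latex, we could offer both groups excised, drained leaves, where the gap should largely close, while a dab of glue beside the opening would measure any remaining cost of the glue.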